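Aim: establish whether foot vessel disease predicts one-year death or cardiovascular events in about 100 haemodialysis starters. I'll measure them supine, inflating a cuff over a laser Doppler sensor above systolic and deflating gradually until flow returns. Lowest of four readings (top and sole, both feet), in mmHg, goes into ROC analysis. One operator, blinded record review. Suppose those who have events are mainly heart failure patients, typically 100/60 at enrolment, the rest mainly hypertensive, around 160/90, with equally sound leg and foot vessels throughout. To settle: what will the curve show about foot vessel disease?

Your instrument records the cuff pressure at which red cells start moving in the skin again. That is essentially the systemic arterial pressure minus whatever is lost on the way to the foot. A narrowed artery lowers it, but so does a lower starting pressure, and the sensor cannot tell which is responsible.

Your scenario already removes any difference in vessel disease, so consider what remains. Pressures of 100/60 and 160/90 correspond to mean pressures of about 73 and 113 mmHg. Skin autoregulation will not erase that gap, because you are measuring the pressure needed to stop flow. Even if only half of the 40 mmHg difference reached the reading, the groups would sit about 20 mmHg apart, comparable to or larger than a rough between-patient spread of 15 to 20 mmHg. Skin vasoconstriction in heart failure could widen the gap somewhat. Taking the lowest of four sites shifts both groups down without closing it, and neither a single operator nor blinded review addresses it.

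You should therefore get a convincing curve, with low readings predicting events and an area of very roughly 0.8 or higher, yet it will show nothing about foot vessel disease. The prediction would be real, but it would come from low systemic pressure marking heart failure, and your best cutoff would mislabel patients with sound feet. Record brachial pressure in the non-fistula arm at the same time, at a fixed point relative to dialysis, and test whether the foot reading adds anything to arm pressure and heart failure status. A foot-to-arm ratio, with toe-brachial index or duplex as independent evidence of disease, would also help. In your scenario, I would expect arm pressure alone to predict about as well and the ratio's area to fall towards 0.5.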